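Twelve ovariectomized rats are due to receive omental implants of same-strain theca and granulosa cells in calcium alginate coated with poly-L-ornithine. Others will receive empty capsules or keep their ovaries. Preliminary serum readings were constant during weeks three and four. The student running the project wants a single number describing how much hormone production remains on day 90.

Serum estradiol in treated rats, with mean T, combines implant output and background. Empty-capsule rats supply the background mean, C. Assuming comparable clearance over time, output is proportional to T − C, so the fraction retained is

R = (T90 − C90)/(T30 − C30).

Projecting from the first month simply assumes that R equals one. Yet the gel may change, and estradiol can begin a partial decline near day 40-60. Progesterone, gonadotropins and viability cannot supply the numerator, since all may remain reassuring. Nor can published values, because laboratories obtain different results with calcium for unknown reasons. The numerator must be measured.

Two time points cannot distinguish fluctuation from trend, so sample estradiol and the other hormones weekly through day 90 and fit each rat's slope after day 40.

A negative slope with level progesterone fits luteinization poorly and makes the gel the leading suspect. Therefore vary only the crosslinker, adding a strontium group with its own empty controls, and stain explants for mineral. Low R and deposits exclusively with calcium implicate the gel. Evidence for strontium's benefit is narrow, and stiffness could explain it as well as calcification.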